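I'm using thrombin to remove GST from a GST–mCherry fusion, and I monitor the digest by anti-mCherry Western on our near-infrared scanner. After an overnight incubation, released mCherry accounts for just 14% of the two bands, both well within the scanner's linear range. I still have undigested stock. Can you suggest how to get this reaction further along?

Your digest may already be mostly finished. Blots can register free mCherry much more weakly than its fusion, understating cleavage severalfold, and a linear scanner cannot repair that. Before adding enzyme, probe for GST and compare product/(product + fusion) between the antibodies. Then run equal amounts of digest and undigested stock on a Coomassie gel, which needs no transfer. Using the fusion band alone, calculate cleavage as 1 − digested/undigested. Little is known about how this bias varies between setups, so change the reaction only if these checks confirm poor cutting.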